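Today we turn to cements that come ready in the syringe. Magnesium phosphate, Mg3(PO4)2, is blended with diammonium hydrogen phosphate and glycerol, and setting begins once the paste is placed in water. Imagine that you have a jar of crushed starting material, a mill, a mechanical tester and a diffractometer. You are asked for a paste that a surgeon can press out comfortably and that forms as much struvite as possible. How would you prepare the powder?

Stop milling while the powder is still coarse, at around 13 µm. Pass it through a 355 µm sieve, give it about an hour of dry milling, and measure it by laser diffraction in isopropanol.

Your instinct says that more surface means more reaction. But ask where the water comes from. It has to work its way inward, and fine powder probably blocks the route with tight pores and a fast-setting crust. Struvite requires six waters, while dittmarite manages with one. Grind to a few micrometres and you can lose almost all your struvite with no gain in conversion. A tiny specimen will not necessarily save you.

What about the surgeon's thumb? Fine powder alone can be harder to push. Instead, wet-mill a separate portion in ethanol to 3–4 µm, dry it, and substitute it for about a quarter of your magnesium phosphate. That can cut the force by more than half, probably because small grains displace liquid from the gaps.

Make your comparisons fair by fixing the salt, say at 20% of the powder, and using 2.95 grams of powder per millilitre. Read the force plateau in the real syringe, since every candidate may empty completely. Fines help the paste hold together, but you pay in struvite, so add only what you need.

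After three and seven days in water, quantify struvite, dittmarite, newberyite and leftover powder by Rietveld refinement. Divide each weight fraction by its molar mass. Call the summed products P and the leftover R, and calculate P/(P + 3R). Counting magnesium this way stops you mistaking bound water for extra reaction. Then test again after storage, because the paste can stiffen and form dittmarite. Keeping it dry may help.

Do verify all this on your own material. It rests on one recipe, milling changes crystallinity too, and coarser sizes are untested. Do not apply it to water-mixed cements or assume that more struvite heals better.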